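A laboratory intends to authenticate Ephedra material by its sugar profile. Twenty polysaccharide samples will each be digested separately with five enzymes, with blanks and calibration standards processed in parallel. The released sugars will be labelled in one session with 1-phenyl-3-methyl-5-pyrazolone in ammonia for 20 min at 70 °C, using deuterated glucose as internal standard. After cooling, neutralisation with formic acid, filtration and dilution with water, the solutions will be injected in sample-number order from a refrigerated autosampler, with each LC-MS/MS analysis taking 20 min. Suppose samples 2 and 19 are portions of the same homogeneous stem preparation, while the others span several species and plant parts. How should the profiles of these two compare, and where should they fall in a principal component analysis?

Let's start with the clock. We have 100 digests at 20 minutes each, or about 33 hours before counting blanks and standards. If each sample's five digests run together, samples 2 and 19 are about 28 hours apart, so we should ask whether the labelled sugars change while waiting.

We can follow what they encounter. Ammonia and heat drive labelling, but can also strip acetyl and methyl esters and cause some sugar isomerisation. Both portions get that treatment together. Continued alkalinity could promote loss of label, but formic acid removes that condition, leaving volatile ammonium formate. Cold, neutralised solutions should hydrolyse glycosidic bonds negligibly, and the enzymes are unlikely to remain active after hot ammonia. The filter may retain a little derivative, but equally for both portions. Water dilution and chilling could bring out excess label if it were concentrated enough, though the trace sugar derivatives should stay dissolved. Evaporation from capped vials is small and cancels in the internal standard ratio.

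That leaves slow decay as our main candidate. The deuterated glucose was labelled alongside the sugars and ages in the same vial, so it corrects glucose loss and any loss shared by the other derivatives. To move our pair far apart, we would need selective losses comparable to the differences between species or plant parts, probably tens of percent. Under these conditions, a few percent over a day is a more reasonable rough estimate.

Leftover label could also foul the source and make sensitivity drift, but the internal standard removes most of that. Reinjecting an early vial at the end would show any remainder.

We should therefore expect samples 2 and 19 to give closely matching profiles for each enzyme and to lie close together in the principal component plot, within the group of any similar stem material. Their separation should be on the scale of ordinary analytical scatter.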